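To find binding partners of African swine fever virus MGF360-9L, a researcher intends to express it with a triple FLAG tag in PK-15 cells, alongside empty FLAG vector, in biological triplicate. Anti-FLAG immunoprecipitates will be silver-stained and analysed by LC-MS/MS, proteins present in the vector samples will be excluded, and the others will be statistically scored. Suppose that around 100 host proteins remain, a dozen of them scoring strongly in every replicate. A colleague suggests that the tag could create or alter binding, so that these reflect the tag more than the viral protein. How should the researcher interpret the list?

FLAG affinity purification was developed for soluble proteins expressed in cells, and it assumes that the tag is accessible, the bait still folds and the control reproduces the background. MGF360-9L is an intracellular protein of roughly 40 kDa, and nothing given suggests that it breaks these assumptions.

Triple FLAG adds about 3 kDa of flexible, acidic peptide. To explain the list, it would have to recruit most of the strong hits itself or substantially misfold the bait. The main FLAG background comes from proteins binding the antibody and beads, which the vector samples capture. The free peptide may be poorly expressed, so an occasional tag binder could escape subtraction, but a dozen is unlikely. Masking of a terminal binding site would mainly lose partners.

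Overexpression could also recruit chaperones or abundant ribosomal proteins. That lowers the priority of those particular hits without discrediting the others.

The researcher should read the roughly 100 proteins as candidate associates of MGF360-9L, with the reproducible dozen as the strongest leads. Most of that dozen probably reflect the viral protein, although association may be indirect and may differ during infection. The tag is no reason to redesign the screen, and reciprocal co-immunoprecipitation of the leading candidates is the normal next step.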